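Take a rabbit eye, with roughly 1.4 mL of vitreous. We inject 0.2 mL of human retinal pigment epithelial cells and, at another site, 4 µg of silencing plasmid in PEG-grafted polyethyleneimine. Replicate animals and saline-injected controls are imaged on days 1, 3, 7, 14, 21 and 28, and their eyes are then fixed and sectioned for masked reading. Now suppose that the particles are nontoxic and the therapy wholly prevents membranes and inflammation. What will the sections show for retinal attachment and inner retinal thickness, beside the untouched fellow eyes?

With membranes, inflammation and toxicity removed, what remains is the injected volume and the handling of the tissue. Your 0.2 mL adds about 14% to the vitreous volume, before counting the plasmid solution. The globe stretches little, so pressure will rise sharply and may briefly impair perfusion. However, some fluid escapes through the needle tracks, and the rest of the excess is relieved through aqueous drainage, which accelerates at high pressure. As a rough estimate, the highest pressures pass within minutes and most of the rise within half an hour. Measurable ischemic thinning generally requires perfusion to stay severely reduced for several tens of minutes or longer, so it is unlikely here.

A lasting rise would require obstructed drainage. The cells and the few micrograms of polymer will mostly remain in the vitreous or clear gradually, and without inflammation there is little to block outflow. Small punctures normally seal, making sustained low pressure unlikely too. Your saline eyes, if matched for volume and punctures, would reveal an injection effect.

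Finally, fixation, dehydration and cutting can shrink the retina and lift it from the pigment epithelium. This should affect fellow eyes equally. Such gaps are typically empty, often with pigment fragments on the photoreceptor tips, whereas an established detachment has subretinal material and degenerating outer segments. Your day 28 images will help distinguish them.

You should see attached retinas with inner retinal thickness essentially matching the fellow and saline eyes, apart from small entry scars and occasional processing separations. Compare perpendicular sections at matched distances from the disc, because thickness varies around the medullary rays and visual streak. Checking that disc perfusion returns promptly after injection will identify the occasional eye needing an anterior chamber tap.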